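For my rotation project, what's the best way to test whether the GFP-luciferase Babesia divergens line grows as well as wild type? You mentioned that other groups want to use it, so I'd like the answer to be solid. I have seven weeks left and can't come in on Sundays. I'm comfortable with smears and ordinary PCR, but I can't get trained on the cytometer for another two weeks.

I'd run side-by-side growth curves by smear now, then add a competition assay by cytometry, which picks up smaller differences.

For the first two weeks, seed triplicates of each line at 0.2% parasitemia, using the same blood, medium and hematocrit, ideally with the transgenic's own parent as wild type. Feed and smear daily from Monday to Friday, diluting by a recorded factor before they pass about 10%. Count at least 2,000 cells on coded slides, and do three independent runs, overlapping if necessary.

In week three, start three independent 50:50 mixtures without selection drug and follow them for three weeks. Sample and dilute on Monday, Wednesday and Friday, splitting to about 0.1% on Friday and feeding on Saturday to cover Sunday. Measure the GFP-positive fraction of infected cells using Hoechst or a far-red DNA stain, since SYBR Green overlaps GFP. Keep both pure lines alongside, because loss of GFP would otherwise look like poor growth, and freeze pellets for qPCR in case the signal is dim or training slips.

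Plot the log ratio of the lines against time and report the slope with its confidence interval, so other groups know how large a cost you can exclude. That leaves two weeks for a repeat and writing up.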